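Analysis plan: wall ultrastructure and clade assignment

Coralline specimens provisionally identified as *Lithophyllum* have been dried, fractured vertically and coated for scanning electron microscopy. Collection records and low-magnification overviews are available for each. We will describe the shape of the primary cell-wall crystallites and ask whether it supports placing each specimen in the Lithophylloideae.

Shape will be scored in the hypothallus, where plates are most regular. The perithallus offers more cells, but its crystallites often appear ragged or granular, so a rhomboidal specimen could be misclassified.

We will locate the basal cells on the substrate or, if these are damaged, prostrate cells overgrowing a buried conceptacle roof. At boundaries between adjacent filaments, we will image the outermost wall layer face-on, excluding radial secondary rods and the granular lumen lining. A rhomboidal score requires thin, tightly packed plates about 0.3–0.4 µm across in several cells. Every score will name its tissue, and comparisons will stay within that tissue.

Without a hypothallus, we will try epithallial and meristem side walls, recording "undetermined" if they show only irregular grains. Rhomboidal plates with radial secondary rods will count as support for the subfamily, without identifying species.

This tissue preference rests on limited qualitative evidence, and results elsewhere are mixed. We will therefore check it in sequenced references, including other clades, since hypothallial rhomboids may occur there too.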